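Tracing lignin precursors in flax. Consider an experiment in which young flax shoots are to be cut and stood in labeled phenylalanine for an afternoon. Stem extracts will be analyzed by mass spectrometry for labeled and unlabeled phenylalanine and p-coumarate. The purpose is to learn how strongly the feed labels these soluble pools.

Whole-stem extraction is customary, but it dilutes any locally concentrated label. In Arabidopsis fed 0.3 mM for six hours, both labeled compounds are roughly twenty- to thirtyfold higher in the bottom 2 cm than above. In flax, this pattern needs checking. Feed three replicate sets as planned, rinse, and assay successive 2 cm pieces alongside briefly dipped, rinsed controls. If the controls read high, improve rinsing and repeat. Even labeling well above them permits one calibration range. If label falls sharply with height, extract and calibrate the base separately.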